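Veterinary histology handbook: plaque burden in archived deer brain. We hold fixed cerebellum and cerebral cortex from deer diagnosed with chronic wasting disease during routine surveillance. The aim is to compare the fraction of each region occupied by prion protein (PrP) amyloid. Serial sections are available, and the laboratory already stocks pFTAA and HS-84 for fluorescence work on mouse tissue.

Establish that the dye labels the cores in this material before measuring anything. Both dyes stain human A117V cortical plaques, yet in human F198S cerebellum they can leave authentic PrP cores dark and stain a rim of probable amyloid-β (Aβ). That evidence is sparse and does not predict their behaviour in deer, so a pilot is needed.

1. For each region, assign neighbouring sections to thioflavin S, each candidate dye, a mid-region PrP antibody and an Aβ antibody. Choose antibodies that recognise the deer proteins. Those against the ends of PrP may miss cores.
2. Omit formic acid retrieval from dye sections, because it can disrupt amyloid. Record any earlier acid treatment of the blocks, and continue to follow local prion safety rules.
3. Add tissue known to take up each dye to the same run. Otherwise, a dark core could simply mean a bad stain.
4. Mark cores using thioflavin S and PrP staining before viewing the candidate. This step matters most, because choosing plaques by the candidate's brightness hides everything it misses.
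5. Grade each core and its rim separately, and examine Aβ in every animal. An Aβ-negative centre can have a positive rim, and a lack of tau does not make fluorescence specific to PrP. Investigate bright rings by Aβ double labelling.
6. Approve the candidate only where it reproduces the marked cores. Otherwise, work with thioflavin S. A confirmed core remains amyloid even if both candidates leave it dark.
7. Compare the masks with both immunostains and delete Aβ rims. Thioflavin S also binds Aβ and can fuse rim and core into one oversized object.
8. Calculate load as 100 × confirmed core area / sampled tissue area. Give total PrP-immunopositive area its own column, because it also counts diffuse, nonamyloid deposits.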